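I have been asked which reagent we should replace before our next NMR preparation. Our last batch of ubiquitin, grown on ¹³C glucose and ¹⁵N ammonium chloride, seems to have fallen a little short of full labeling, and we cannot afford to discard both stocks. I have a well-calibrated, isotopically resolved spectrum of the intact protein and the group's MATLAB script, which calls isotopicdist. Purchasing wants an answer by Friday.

Blaming the right bottle means separating carbon and nitrogen shifts only 6.3 mDa apart, so I need 1 ppm accuracy. With just its abundances edited, isotopicdist can misplace heavily labeled protein peaks by over 15 ppm. Evidence for that size is limited, but I can test it: a 100% simulation should equal the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. I will calculate centroids directly with emass, test those likewise, and scan both enrichments for the lowest intensity error, matching within 1 ppm. Only then will I name a reagent.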